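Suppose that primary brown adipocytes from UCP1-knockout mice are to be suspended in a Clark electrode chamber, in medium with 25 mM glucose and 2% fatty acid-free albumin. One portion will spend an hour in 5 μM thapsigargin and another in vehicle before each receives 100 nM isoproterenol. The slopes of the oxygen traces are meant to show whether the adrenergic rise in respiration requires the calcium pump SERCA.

A response is the difference between two rates, so it shrinks when the starting rate climbs just as it does when the final rate drops. Under these conditions, thapsigargin raises resting respiration without lowering the stimulated peak. A trace begun after preincubation therefore yields a smaller increment, which resembles inhibition.

Make the addition in the chamber instead. Record the resting rate, inject thapsigargin or vehicle, and follow the hour, reoxygenating as needed. Take a second rate just before isoproterenol and a third at the peak. Calculate peak minus first rate and peak minus second rate, and compare each with vehicle. If only the latter shrinks, the baseline accounts for the loss.

An intact peak cannot exclude dependence, since the drug could add one kind of respiration while removing another. Check for a respiratory ceiling with FCCP in a parallel sample. Then test 72 hours of SERCA2 knockdown and, separately, an hour of 20 μM BAPTA-AM, verifying reduced expression and calcium buffering. Report both subtractions, and if the response survives both tests, conclude that a major SERCA contribution is unlikely.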